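**Testing whether a part is needed**

An outcome with two sources can survive the loss of either. Some drugs, for instance, mark a protein for destruction by recruiting two enzymes. A variant that recruits only one may perform just as well, probably because it reaches higher levels inside cells. The abandoned enzyme then gets too little credit.

Similarly, annexin A2 on cultured endothelial cells is cut by plasmin and by a second protease, into fragments of almost equal size. Inhibiting plasmin leaves much the same band on a blot. Neither assay reveals which agent did the work.

**Worked case**

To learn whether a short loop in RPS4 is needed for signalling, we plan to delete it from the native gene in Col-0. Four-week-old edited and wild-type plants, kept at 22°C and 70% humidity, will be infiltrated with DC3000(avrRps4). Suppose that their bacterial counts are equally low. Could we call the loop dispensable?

Low counts are as ambiguous as the surviving band. The edited receptor corresponds to the inhibited protease, while Col-0's backup resistance, which partly depends on SNC1, may carry on like the uninhibited one. An edit that destroyed RPS4 function could therefore be scored as harmless.

Indeed, a complete knockout can resist like wild type at 22°C, although it is fully susceptible at 24°C. Here the second source can be weakened by slight warming, with no inhibitor. Grow and infect the edited line at 24°C beside wild type and a complete knockout, including empty-vector bacteria for each. Because laboratories obtain mixed results, confirm that wild type is protected and the knockout is not. If both are protected, retest slightly warmer. Call the loop dispensable only if the edited line keeps wild-type protection where the knockout loses it.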